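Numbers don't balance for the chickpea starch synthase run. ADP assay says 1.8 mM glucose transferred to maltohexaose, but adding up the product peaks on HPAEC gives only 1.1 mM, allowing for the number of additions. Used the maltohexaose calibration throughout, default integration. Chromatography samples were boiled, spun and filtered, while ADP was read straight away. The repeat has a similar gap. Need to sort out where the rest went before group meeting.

My best bet is that HPAEC is undercounting long products, either missed by integration or lost in cleanup. Just 35 µM of chains with 20 additions would close the gap.

I'll first reintegrate the late region manually against a blank, then check response factors with available standards, since detector response varies with length.

Next I'll digest samples taken before and after spinning and filtering with amyloglucosidase and assay glucose, subtracting undigested blanks. A 0.7 mM drop would pin it on cleanup, in which case I'll quench in 100 mM NaOH and inject promptly.

If neither explains it, controls without acceptor and without enzyme will test for donor hydrolysis and background ADP. For group meeting, I'll report 1.8 mM ADP released and a provisional 1.1 mM in resolved products.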